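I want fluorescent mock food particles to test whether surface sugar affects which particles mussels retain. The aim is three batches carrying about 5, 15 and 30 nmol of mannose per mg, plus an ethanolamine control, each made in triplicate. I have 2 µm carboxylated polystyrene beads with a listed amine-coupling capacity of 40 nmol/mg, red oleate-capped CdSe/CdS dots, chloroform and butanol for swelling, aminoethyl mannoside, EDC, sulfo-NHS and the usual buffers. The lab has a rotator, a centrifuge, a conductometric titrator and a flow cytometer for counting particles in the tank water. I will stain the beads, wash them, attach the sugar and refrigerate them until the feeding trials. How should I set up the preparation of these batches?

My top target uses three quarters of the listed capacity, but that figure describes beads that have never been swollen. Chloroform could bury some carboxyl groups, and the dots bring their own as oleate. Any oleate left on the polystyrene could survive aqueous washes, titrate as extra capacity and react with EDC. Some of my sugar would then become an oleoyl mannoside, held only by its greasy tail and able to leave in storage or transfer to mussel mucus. How much sugar can the stained beads actually hold? I cannot calculate that, but losing more than a quarter of the listed capacity would put my top target out of reach, and a larger loss could make the upper two batches nearly identical. Titration would not settle it, because it counts oleate and groups that protons can reach but a sugar cannot. I need to measure coupling on the stained stock before choosing the doses.

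I will stain one pool, wash it through ethanol into buffer, and couple small portions with EDC, sulfo-NHS and increasing mannoside until loading levels off. After an ethanol rinse to remove loosely held sugar, I will acid-hydrolyse each portion and assay mannose in the bead-free liquid against a stained ethanolamine blank. That curve will set the feeds. If it plateaus below 30 nmol/mg, I will space three loadings beneath the measured ceiling, then make those and the control in triplicate, quench with ethanolamine, wash and refrigerate.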